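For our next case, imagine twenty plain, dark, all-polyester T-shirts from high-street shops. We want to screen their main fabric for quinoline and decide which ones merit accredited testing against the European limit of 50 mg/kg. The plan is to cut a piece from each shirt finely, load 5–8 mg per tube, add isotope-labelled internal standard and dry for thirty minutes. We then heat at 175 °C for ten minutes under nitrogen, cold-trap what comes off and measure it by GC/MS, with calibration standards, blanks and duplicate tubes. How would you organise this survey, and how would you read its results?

Each tube holds only 5–8 mg, so we should ask whether so little can represent a shirt. Quinoline arrives mainly with disperse dye formulations, and plain polyester is dyed in bulk to an even shade. To mislead us, one spot would have to read well below the limit while the rest lay above it. With no prints or contrasting panels, that is unlikely, and a finely cut, mixed piece will serve.

We therefore sample each body panel away from seams and labels, and run the forty tubes in random order, interspersed with blanks and check standards. At 50 mg/kg, a tube contains 250–400 ng of quinoline, so our calibration should bracket that range. We quantify against the labelled standard and divide nanograms by milligrams of fabric to obtain mg/kg.

Shirts with agreeing duplicates far below 50 mg/kg need no further work. Those near or above it go for accredited testing, with a cut-off of roughly 25 mg/kg allowing for ordinary screening error. The accredited result then decides compliance.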